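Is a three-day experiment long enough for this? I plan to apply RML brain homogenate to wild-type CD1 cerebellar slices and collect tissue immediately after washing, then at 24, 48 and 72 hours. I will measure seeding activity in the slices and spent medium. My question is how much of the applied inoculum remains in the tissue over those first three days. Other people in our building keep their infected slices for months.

Yes, three days is enough. Months of culture matter when the readout is neuronal damage, since RML-infected CD1 cerebellar slices show detectable Rbfox3 and Syn1 loss only around day 140. You are measuring early retention of the inoculum, so the date of degeneration has no bearing on your harvests.

Assay replicate slices at each time, express their seeding activity relative to the sample taken just after washing, and use the medium to follow release. Include uninfected slices as assay negatives. Keep your four collections and finish at 72 hours.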